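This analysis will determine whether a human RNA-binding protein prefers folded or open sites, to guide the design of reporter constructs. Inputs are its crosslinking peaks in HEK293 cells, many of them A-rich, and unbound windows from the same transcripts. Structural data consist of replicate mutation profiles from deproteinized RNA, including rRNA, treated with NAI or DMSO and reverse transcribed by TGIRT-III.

A quick comparison could report a preference for folded RNA when the protein simply binds adenine-rich sequence. The NAI and TGIRT-III combination can leave adenine with the lowest mutation increase, contrary to its usual strength in SHAPE. We could then build reporters around stems that do not exist.

Because support for this pattern is limited, we will first quantify it. At positions reaching 1,000 reads in both libraries, we will subtract DMSO rates from NAI rates. Each replicate will yield an unnormalized ratio of mean adenine increase to mean non-adenine increase. A deficit that persists at accessible, unpaired rRNA positions will be treated as probably technical.

The deciding analysis will compare bound and unbound 50-nucleotide windows both with and without adenines. We will claim a preference for structure only if it survives their removal.

For reporter modeling, we will try base-specific normalization if weak adenines still distinguish pairing states in rRNA, and otherwise omit their constraints. Either adjustment will be kept only if it recovers the known rRNA structure better.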